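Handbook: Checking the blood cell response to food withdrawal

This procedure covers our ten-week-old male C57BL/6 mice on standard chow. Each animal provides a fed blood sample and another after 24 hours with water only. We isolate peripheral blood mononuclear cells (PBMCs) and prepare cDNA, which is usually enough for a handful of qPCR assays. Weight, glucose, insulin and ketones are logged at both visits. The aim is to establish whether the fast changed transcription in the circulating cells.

1. Spend the cDNA on Srebf1, Insig1, Scd1 and the reference genes. All three targets should go down as insulin falls and the SREBP-1 pathway is repressed. This choice matters most. PPARα targets seem natural because they rise in fasting human PBMCs, but in these mice Plin2 drops while Cpt1a and Slc25a20 show no clear induction.

2. Add other genes only after testing them in mouse PBMCs. Vav3 and Inpp5a, for instance, increase in fasted liver without doing so in these cells.

3. Make sure the baseline is truly fed, or expression may already be suppressed. Leave food available and draw blood two hours after lights-on. Schedule the fast to end at the same hour about a week later.

4. Start with a small pilot. The panel rests on little evidence, and experience elsewhere is mixed, so verify the directions here. Measure the size of each decrease and confirm that fed signals are strong enough to reveal it. Revalidate for females or for another strain, diet or duration.

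5. Work out each mouse's fold change as 2^(−ΔΔCt), where ΔCt is target Ct minus mean reference Ct and ΔΔCt is the fasted value minus the fed value. A result below one means repression. Assess the cohort together, since low baseline expression tends to give a smaller fall.

6. Consult the log for independent proof of fasting. It should show about 13% weight loss, blood β-hydroxybutyrate close to 1 mM, and decreased glucose and insulin.

7. Record a confirmed response when the log and the SREBP-1 panel agree. Flat Cpt1a or lower Plin2 does not overturn that finding. When only the log shows fasting, check whether the mice had eaten before baseline, whether the assays were near their limits and whether the cell mixture shifted. Bulk measurements cannot tell such shifts from changes within cells.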